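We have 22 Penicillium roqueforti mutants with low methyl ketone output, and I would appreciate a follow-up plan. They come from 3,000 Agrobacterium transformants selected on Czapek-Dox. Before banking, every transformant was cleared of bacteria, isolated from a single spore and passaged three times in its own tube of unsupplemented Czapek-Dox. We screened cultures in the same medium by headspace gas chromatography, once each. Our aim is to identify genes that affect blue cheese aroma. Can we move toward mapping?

Hits like these arise when an insertion disrupts something needed for making the product, when it reduces the amount of fungus, or when a single culture happens to read low.

In some collections, many low producers could be auxotrophs. That risk arises when colonies go directly from the selection plate to rich medium. Deficient transformants may get by on nutrients from surrounding hyphae and bacteria, then fail once they are screened alone. Your strains, however, were purified and grew alone through three passages on the same unsupplemented medium used for screening. A strain dependent on an outside nutrient would have dropped out before banking. You can skip a supplementation survey and follow the ordinary route.

1. Repeat the assay on all 22 with at least three independent cultures each, using equal spore inocula. Include the parent and uninoculated medium, add an internal standard, and randomize the run order.
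2. Harvest the mycelium and express output both per culture and per unit of dry weight, as you would for any production assay. Give priority to strains whose output is reproducibly low by both measures.
3. Determine insertion copy number by Southern blotting or quantitative PCR. Begin with strains carrying one insertion, since they are the easiest to interpret.
4. Locate the insertions by recovering flanking DNA or by genome sequencing. Examine both borders, because integration can delete or rearrange nearby DNA.
5. Rank the candidate genes. Independent insertions in one gene are especially persuasive, and a predicted role in fatty acid metabolism is useful support, but keep genes of unknown function on the list.
6. Restore an intact copy to each leading mutant, or delete the gene afresh in the parent, and repeat the headspace measurement.

Report a gene as affecting aroma once complementation restores output or the fresh deletion reproduces the loss.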